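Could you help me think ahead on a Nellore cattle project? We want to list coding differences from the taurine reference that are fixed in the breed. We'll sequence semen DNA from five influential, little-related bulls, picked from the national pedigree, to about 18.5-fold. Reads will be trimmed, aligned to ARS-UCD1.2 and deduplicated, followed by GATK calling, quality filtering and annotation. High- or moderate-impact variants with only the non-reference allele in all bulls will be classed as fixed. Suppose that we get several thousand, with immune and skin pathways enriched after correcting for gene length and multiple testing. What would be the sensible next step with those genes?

Before choosing genes, I'd look at what "fixed" means with five bulls. You have sampled ten chromosomes. An allele at 80% frequency will appear on all ten about 11% of the time, and one at 90% about 35% of the time. Your depth gives good genotypes, but ten out of ten only supports a frequency above roughly 74% at 95% confidence. Nellore retain considerable diversity, so a substantial part of your list will be common but still segregating.

The larger problem for interpretation is the reference. Reading differences as breed features works best when the breed and reference share a recent background. ARS-UCD1.2 comes from a Hereford, whereas Nellore are indicine, and those lineages separated roughly a few hundred thousand years ago. Thousands of coding differences are expected without any Nellore-specific selection. Many will be shared across zebu, and at others Nellore will carry the ancestral allele while the change arose in taurine cattle or is peculiar to the reference animal.

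The enrichment doesn't escape this. Immune and keratin-related genes include rapidly evolving, duplicated families that accumulate protein differences and are difficult to map across divergent haplotypes. Correcting for length and multiple testing addresses neither property. These pathways could readily be enriched without reflecting tick resistance or heat tolerance, although some genes may well contribute.

I would therefore genotype the candidate sites in larger existing sequence panels before doing any functional work. Include dozens to hundreds of Nellore, other indicine breeds and several taurine breeds, with an outgroup such as yak or buffalo to infer ancestral alleles. Separate the sites into still segregating, shared indicine, taurine-derived and Nellore-specific classes, and inspect mapping in duplicated regions. Then repeat the enrichment against genes matched for coding variability, and prioritise survivors with independent evidence of selection. Until then, describe the list as variants homozygous for the non-reference allele in five bulls.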